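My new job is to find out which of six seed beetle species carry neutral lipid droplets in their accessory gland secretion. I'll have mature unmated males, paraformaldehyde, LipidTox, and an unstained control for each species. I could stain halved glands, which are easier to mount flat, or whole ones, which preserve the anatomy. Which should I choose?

Autofluorescence comes to mind first, but the unstained controls will reveal that.

What bothers me is that one option leaves a continuous layer between probe and target. Anything the probe cannot get to is recorded as missing. Cultured T cells can seem to lose the receptor TIM-3 while accumulating it inside, beyond the reach of antibodies applied to intact cells.

Here the layer is the gland wall, and I would undercount the species that secrete lipid. Among Drosophila, a fixed gland can exclude dye even though related species stain well. In beetles I can only suspect this.

I'll halve the glands, keeping a few whole for comparison, since signal confined to cut ones would point to restricted entry. Detergent won't do, as it can extract lipid. A whole-gland negative stays unknown however often it repeats. For absence, I need secretion still visible at the cut, no staining with LipidTox or a chemically different dye, and no matching droplets under label-free optics.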